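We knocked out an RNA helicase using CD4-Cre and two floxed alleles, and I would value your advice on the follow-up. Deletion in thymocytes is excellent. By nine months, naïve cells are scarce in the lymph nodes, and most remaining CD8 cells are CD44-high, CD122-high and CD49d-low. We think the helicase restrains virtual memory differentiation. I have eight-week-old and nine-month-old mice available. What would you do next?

I would first find out whether those cells still carry the helicase gene. CD4-Cre typically misses under 1% of thymocytes, but when mutants dwindle, those few can expand to fill a subset. They can display the very markers you stained, so neither your panel nor your thymic result settles this.

At both ages, sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from the CD4 and CD8 lineages, including subsets whose frequencies look normal. Run genomic PCR for the floxed and deleted alleles.

Where you see both bands, measure the floxed exon by qPCR and calculate r = 2^(−ΔΔCt), normalizing to an unaffected locus and to Cre-negative floxed cells. The fraction of cells with an intact copy lies between r and 2r, capped at 1. Subtract them from your mutant counts.

If the population retains the gene, report mutant loss with outgrowth of undeleted cells, and study survival and division in verified mutant cells from young mice. If it is fully deleted, your idea remains plausible, as does homeostatic expansion of the mutants.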